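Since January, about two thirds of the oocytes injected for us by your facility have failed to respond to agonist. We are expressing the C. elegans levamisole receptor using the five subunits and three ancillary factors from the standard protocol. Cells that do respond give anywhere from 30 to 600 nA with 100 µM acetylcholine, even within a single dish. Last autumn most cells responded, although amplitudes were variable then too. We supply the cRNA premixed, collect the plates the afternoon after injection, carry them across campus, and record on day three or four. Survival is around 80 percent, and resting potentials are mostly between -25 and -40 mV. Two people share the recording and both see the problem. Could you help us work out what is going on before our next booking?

Our first suspect is the cRNA premix, since one degraded or underdosed component out of eight can nearly abolish expression. Did you start a new batch around January, or keep thawing the autumn one? Your survival and resting potentials argue against transport damage, and variable amplitudes are normal for this receptor.

Check each RNA on a denaturing gel, remake doubtful ones, and freeze single-use aliquots at -80 °C, with each at about 50 ng/µL.

Our injections or oocytes could also be responsible. At your booking, we suggest comparing old and fresh mixes in one oocyte batch, both spiked with GFP RNA. Rescue by fresh mix implicates the RNA, while poor fluorescence in both points to our end. If fluorescent cells stay silent, retest on day five with fresh acetylcholine.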